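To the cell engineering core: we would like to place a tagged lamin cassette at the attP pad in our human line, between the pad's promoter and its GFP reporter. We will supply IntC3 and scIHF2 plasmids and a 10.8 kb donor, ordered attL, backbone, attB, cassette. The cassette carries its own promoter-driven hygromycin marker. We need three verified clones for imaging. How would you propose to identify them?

Thank you for including the donor order, since it shows that the pad will have two possible partners. Where a reaction can take several routes, a junction assay reports only those it was designed for, and the natural route may not be the one a modified enzyme takes. Here, primers designed from phage biology would look for attB insertion, and could lead us to tell you that a successful transfection had failed.

With donors like yours, IntC3 mainly recombines attP with attL, and the backbone goes in too. The preference is unexplained and rests on few clones, so we will treat it as the default while also looking for alternatives.

We expect pad promoter, attP, backbone, unused attB, lamin cassette, attL, GFP. Each colony will get a PCR from the pad promoter into the backbone and another from the cassette's far end into GFP. In parallel, we will test the junctions predicted for attB entry and for a backbone-free circle. Resistance and fluorescence will serve only to shortlist colonies.

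Positives will be subcloned. For each of your three clones, we will sequence both junctions, confirm the internal order by PCR, and check copy number on a Southern fragment extending into flanking DNA.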